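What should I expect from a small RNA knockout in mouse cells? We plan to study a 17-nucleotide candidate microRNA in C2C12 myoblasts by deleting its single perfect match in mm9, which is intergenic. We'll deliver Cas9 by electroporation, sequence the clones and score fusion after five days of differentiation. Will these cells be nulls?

Best answer. You have very few bases identifying a source, in a reference that leaves out much repetitive DNA. Short strings turn up by accident, and if the real origin is missing, an accidental hit looks convincingly unique. Expect roughly 2G/4^L chance matches for length L in a genome of G bases, or about 0.3 for a mouse 17-mer.

Your intergenic site could thus be a bystander, or one contributor among several. The clones would then retain the RNA, and normal fusion would be misread as showing that it is dispensable.

There is a human reason to suspect this, though it settles nothing about mice. Both miR-1275 and miR-4466 are annotated on chromosome 6 and also match transcribed ribosomal DNA, which older builds mostly omit. Labs' results are mixed, and in one cell line, deleting the annotated miR-1275 gene does remove its RT-qPCR signal.

You can't predict a null until you know whether your site is the only supplier. Run the 17 bases against a telomere-to-telomere mouse assembly and a complete ribosomal repeat. Realign raw reads with multimappers kept and ribosomal filters off, looking for longer reads whose flanks distinguish the hits. Even a transcribed hit remains a candidate, so finish by quantifying the mature RNA in confirmed clones and parental cells. Call a clone null only if its signal falls to the assay blank.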